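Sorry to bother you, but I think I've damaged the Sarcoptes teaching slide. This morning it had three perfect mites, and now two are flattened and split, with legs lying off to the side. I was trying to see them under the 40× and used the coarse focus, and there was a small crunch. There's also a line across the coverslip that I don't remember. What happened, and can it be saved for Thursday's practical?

It sounds as though the objective hit the coverslip, cracking it and crushing two mites. The 40× clears the glass by only about half a millimetre, so it's a common accident.

Those two can't be repaired, but the third may do for Thursday. Check it at 10×, and if it's intact and the glass is secure, seal the crack with clear nail varnish, avoiding the mite, and dry it flat overnight. Leave any remounting to an experienced technician.

Tell the practical's organiser today so they can find a spare, and photograph the survivor as a backup. Have the objective checked for glass and mountant before anyone wipes it, since fragments can scratch it. Next time, focus at 10× and use only fine focus at 40×.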